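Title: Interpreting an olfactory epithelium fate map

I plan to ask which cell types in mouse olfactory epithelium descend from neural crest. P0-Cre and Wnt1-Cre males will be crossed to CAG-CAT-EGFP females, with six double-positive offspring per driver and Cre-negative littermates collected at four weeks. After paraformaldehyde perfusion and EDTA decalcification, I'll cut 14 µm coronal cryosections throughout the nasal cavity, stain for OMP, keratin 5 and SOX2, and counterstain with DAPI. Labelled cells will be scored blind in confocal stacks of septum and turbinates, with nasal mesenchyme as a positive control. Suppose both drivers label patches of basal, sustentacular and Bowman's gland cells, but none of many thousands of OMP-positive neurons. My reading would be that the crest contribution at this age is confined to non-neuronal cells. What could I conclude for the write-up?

Picture a labelled basal cell whose daughter becomes an olfactory neuron. The daughter inherits the recombined reporter, but to look green at four weeks she must keep transcribing it while extensively reorganising her chromatin. CAG-CAT-EGFP is a randomly integrated transgene, and CAG does not guarantee expression in every cell type. If it shuts down during maturation, inherited EGFP decays, and we score a crest-derived, OMP-positive neuron as negative. Findings on whether this reporter really leaves such neurons dark vary from lab to lab.

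Nothing in the design excludes that. Both drivers use the same reporter, so they would share its blind spot. Mesenchyme shows only that it works in mesenchyme, and counting thousands of neurons cannot help if none can express it. The absence could also be real, because keratin 5-positive horizontal basal cells are largely dormant in uninjured tissue. Both explanations predict the same sections.

Could processing have erased the signal instead? Fixation and EDTA are unlikely culprits when neighbouring epithelial cells stay bright. Sparse sampling is also unconvincing with sections throughout the cavity. Cre expression outside the crest remains possible, although agreement between two drivers reduces that concern and reasonably supports the positive finding. Neurons that died before collection would be missed, but our claim is already limited to this age.

I would write that both drivers label basal, sustentacular and gland cells, consistent with a crest contribution, and that no EGFP was detected in mature neurons, whose origin remains unresolved. Before saying "confined", we need one control: recombine this same reporter in the germline and examine identically processed tissue at four weeks. If essentially all OMP-positive neurons are green, the restricted reading becomes well supported, whereas dark or patchy neurons would mean this reporter cannot settle it. I don't know that silencing occurs here, but I am confident the risk is too substantial to exclude a neuronal contribution without that check.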